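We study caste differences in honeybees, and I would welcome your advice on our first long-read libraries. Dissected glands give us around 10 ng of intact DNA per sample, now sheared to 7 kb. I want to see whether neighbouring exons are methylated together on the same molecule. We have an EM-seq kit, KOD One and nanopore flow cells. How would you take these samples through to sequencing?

Follow your kit through adapter ligation and TET2/BGT protection, then depart from its denaturation. Using 20% formamide at 85 °C would leave you with less library, probably because some of your 7 kb strands break when heated. Those molecules are lost to PCR for good.

Take the protected DNA off the cleanup beads in 6.6 µL and combine it with 13.4 µL formamide. At this concentration, about 67%, ten minutes at 80 °C is enough to separate the strands. Cool immediately on ice and add the APOBEC reagents to a total of 100 µL. The enzyme tolerates the carryover, so no purification is needed until deamination finishes. Then clean up, amplify with your KOD One and remove short products using 0.82–0.9 volumes of ProNex beads.

Because bee methylation is sparse, even slight underconversion matters, so include an unmethylated spike-in. I would also confirm the benefit in your material, as the evidence is slim. Prepare one sample both ways with matching cycle numbers, and look for fewer duplicates and broader CpG coverage at equal depth.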